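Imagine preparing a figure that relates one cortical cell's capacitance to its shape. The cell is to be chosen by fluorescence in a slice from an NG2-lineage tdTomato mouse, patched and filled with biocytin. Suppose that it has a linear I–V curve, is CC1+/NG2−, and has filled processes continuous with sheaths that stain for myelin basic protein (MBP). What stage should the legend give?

The answer can be built up from what produces each observation. The reporter is inherited from an NG2-expressing cell, so fluorescence establishes ancestry. Precursors have rectifying curves and are NG2+/CC1−, so the recording and those two markers show that this cell is not a precursor.

If the evidence ended there, the stage would remain open. Cortical cells selected by live fluorescence in one NG2-lineage GCaMP3 line have that same profile without any MBP, and are best regarded as probably still differentiating.

Here, however, there is a further observation. Biocytin diffuses from the pipette through the cytoplasm, so a filled process traced from the soma belongs to the recorded cell. MBP staining marks the myelin that the process joins. Continuity between the two means that this cell has made sheaths, which is what defines a myelinating oligodendrocyte. Its stage has been seen directly, and the way it was first spotted cannot alter that.

Show the junctions between processes and sheaths in the figure, and label the cell a myelinating oligodendrocyte.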